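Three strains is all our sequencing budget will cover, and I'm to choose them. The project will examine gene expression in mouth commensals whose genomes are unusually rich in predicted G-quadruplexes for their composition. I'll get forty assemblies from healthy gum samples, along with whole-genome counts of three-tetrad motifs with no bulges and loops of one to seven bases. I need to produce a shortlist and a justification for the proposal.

A quick ranking against genome-wide shuffles could spend the whole budget on strains whose surplus is already accounted for by local composition. Only around a fifth of oral genomes that pass that comparison also pass with composition held within 1-kb windows.

So I need both tests before choosing. I'll make thirty dinucleotide-preserving shuffles of whole contigs and thirty within non-overlapping kilobase windows, then scan originals and copies alike. Each mean goes into a one-sided Poisson test, with Benjamini–Hochberg adjustment over the forty genomes. Near-zero means call for more shuffles, and I won't let their huge ratios drive my ranking. For anything positive on either test, I'll list duplicated motif sequences, as repeats can contribute.

I mustn't dismiss the dropouts as chance. Their windows contain the motifs' own guanines, and whether the lost excess reflects diffuse background or repeats and clusters is still open. Nor does passing demonstrate selection or folding in cells.

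The proposal will show both results. I'll pick up to three strains that pass both tests and label any substitute as borderline or scale-dependent, as appropriate.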